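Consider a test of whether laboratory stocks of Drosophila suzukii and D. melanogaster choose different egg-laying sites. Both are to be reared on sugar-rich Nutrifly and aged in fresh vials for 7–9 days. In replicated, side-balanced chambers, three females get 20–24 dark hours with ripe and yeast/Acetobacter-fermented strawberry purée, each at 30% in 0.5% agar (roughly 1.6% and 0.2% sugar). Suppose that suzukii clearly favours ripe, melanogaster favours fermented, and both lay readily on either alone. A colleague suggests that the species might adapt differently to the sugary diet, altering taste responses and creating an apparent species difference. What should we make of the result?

Let's start with what we count, which is eggs on each of two surfaces. That number responds to where a female goes, what she tastes and smells there, and whether she can lay at all. Since both species lay readily on either purée alone, neither is being forced away by a surface it cannot use. Matched agar, darkness and balanced sides leave the chemistry of the purées as the main thing to choose between.

Now we can take the colleague's idea. A sugary diet can dull sweet responses in flies, and our options differ about eightfold in sugar, so the mechanism is reasonable. But suppose the stocks had no difference in how they assess these substrates. Raised on the same food to the same age, they should lean the same way, even if the diet weakened both preferences. To get opposite choices, we would need the diet to affect one much more than the other, and strongly enough to reverse its preference. That would itself be a biological difference between the stocks, although one that depends on diet.

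How likely is such a reversal? Dulling sweet taste would most simply weaken attraction to the ripe side. Fermentation also supplies acetic acid, ethanol and microbial odours, which are well-known egg-laying cues for melanogaster, so its choice needs no dietary explanation. Meanwhile, suzukii still clearly picks the sweeter side. Both directions fit their natural habits, with suzukii using ripening fruit and melanogaster using rotting fruit. Diet might change the size of the gap, but it is unlikely to have created it.

We should therefore accept the result: under common rearing, these stocks differ in egg-laying preference, with suzukii favouring ripe strawberry and melanogaster favouring fermented. We haven't identified sugar as the deciding cue, since fermentation changes several things together. A second diet would show how general the difference is, but this conclusion doesn't depend on it.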